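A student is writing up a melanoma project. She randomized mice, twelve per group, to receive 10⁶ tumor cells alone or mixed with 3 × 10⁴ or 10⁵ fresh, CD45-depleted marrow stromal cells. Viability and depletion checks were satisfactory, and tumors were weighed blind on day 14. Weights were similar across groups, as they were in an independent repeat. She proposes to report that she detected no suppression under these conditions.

Question 1. When can the choice of dose make a negative co-injection result misleading?

The risk arises when stroma has been tested only in numbers matching or exceeding the tumor cells. Suppression can be plain at one per ten, weak at one per one, and undetectable at two per one. A null at those higher ratios calls for retesting near 0.1.

Question 2. Could excess stroma in that range explain her result?

No. Dividing her stromal counts by 10⁶ gives ratios of 0.03 and 0.1. She has already tested the recommended starting dose and a lower one, so her ordinary reading of the data stands.

Question 3. How should she finish the report?

She should give each group's difference from control with a confidence interval, and state that no suppression was detected at these doses in this model. Results vary between laboratories, and a low dose is not guaranteed to work, which is why a local check like hers matters. Readers should examine her intervals to see how large an effect remains possible.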